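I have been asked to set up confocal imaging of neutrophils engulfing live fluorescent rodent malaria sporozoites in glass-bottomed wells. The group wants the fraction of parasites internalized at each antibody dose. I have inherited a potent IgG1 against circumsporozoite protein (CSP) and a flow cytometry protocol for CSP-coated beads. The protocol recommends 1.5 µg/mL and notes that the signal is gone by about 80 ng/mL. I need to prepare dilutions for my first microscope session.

Both of those numbers came from beads, and I will be imaging parasites. Whatever the instrument, live sporozoites may be engulfed at doses over tenfold below the bead floor. At 1.5 µg/mL I could be watching saturated uptake of damaged parasites.

I'll center on low ng/mL instead, with 80, 16, 3.2, 0.64, 0.128 and 0.026 ng/mL plus an antibody-free well, all at equal volume and parasite count. That range is an extrapolation, so I'll go lower if everything is engulfed equally well, or higher, with viability checks, if uptake is still climbing.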